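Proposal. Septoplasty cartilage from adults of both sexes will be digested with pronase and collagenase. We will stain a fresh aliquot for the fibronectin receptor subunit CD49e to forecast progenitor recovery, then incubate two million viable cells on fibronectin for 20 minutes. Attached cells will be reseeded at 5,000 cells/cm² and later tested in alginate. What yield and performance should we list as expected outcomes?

Review. Your forecast uses one marker to predict a behaviour that may have several routes. Cells that use another route, or whose marker escapes detection, are left out of the prediction but still turn up in the harvest.

CD49e can be detectable on well under 1% of fresh septal cells while about half attach. Other integrins may be responsible, or digestion may reduce staining. Either way, you risk ordering far too little plastic and describing a bulk population as rare progenitors.

List about 1.1 million attached cells, with a planning range of 35–70% of input, and order four T75 flasks for that fraction. Check this against your first digests, since experience elsewhere is mixed.

Do not promise better performance. Cultured attached cells can resemble unattached and unsorted cells in growth and standard stem cell markers, and have not been shown to make more matrix than unsorted cells. Collagen expression and the multipotency of unattached cells remain unsettled. Please budget for all three populations from several donors, and compare matrix, collagens I and II, and three-lineage differentiation at equal passage.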